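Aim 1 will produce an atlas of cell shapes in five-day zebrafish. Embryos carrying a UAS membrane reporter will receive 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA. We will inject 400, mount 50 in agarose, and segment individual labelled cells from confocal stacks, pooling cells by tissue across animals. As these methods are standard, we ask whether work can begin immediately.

Reviewers usually object to mosaicism in injected fish, but an atlas pooled from individual cells can accommodate it.

My concern is the assumption that a potent regulator, maintained in every kind of tissue, is a neutral label. Wherever the labelling system harms development, the specimens become both scarce and unrepresentative.

This driver, at this dose and with transposase, leaves essentially no five-day survivors. The authors won't get their 50, and any remaining larvae will probably express little driver. The trouble appears to lie in Gal4's DNA-binding domain, since most embryos tolerate the same VPR attached to QF's. Its mechanism remains unknown.

I recommend revision, and raising the 400 would not suffice. Substitute QF-VPR and a QUAS membrane reporter. The original QF's bad reputation largely belongs to a middle domain that this version lacks. Titrate from 1 to 15 pg with transposase across three clutches, and choose the lowest dose giving normally formed five-day larvae with membranes bright enough to segment.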